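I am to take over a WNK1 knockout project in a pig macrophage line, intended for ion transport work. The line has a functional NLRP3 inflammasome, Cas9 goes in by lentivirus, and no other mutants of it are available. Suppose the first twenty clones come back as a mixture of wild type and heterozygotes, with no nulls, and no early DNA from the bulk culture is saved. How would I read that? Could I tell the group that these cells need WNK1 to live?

I couldn't tell them that. Clone genotypes show only what grew, so they can't separate weak editing from loss of fully edited cells. Even real loss might depend on a pathway I can remove.

That is the case in immortalized mouse bone marrow macrophages edited with lentiviral Cas9. With an intact NLRP3 inflammasome they give no Wnk1-null clones, whereas lines lacking NLRP3, ASC or caspase-1 give about one in five. The missing mouse cells probably die by pyroptosis, but they might simply not expand. For pig cells this barrier is only a possibility, and I have no deficient parent ready to use, so I need a check.

1. I'll edit two separate pools under the same conditions, one at WNK1 and one at a neutral locus. The second tells me whether delivery works and whether harmless edits persist.
2. I'll sequence each pool at about days 3, 10 and 21, and calculate the fraction of reads carrying frameshifts. I'll also save lysates for WNK1 blots.
3. If both loci edit badly, I'll repair delivery and repeat. The original clones would then say little about any need for WNK1.
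4. If WNK1 frameshifts stay common and the protein stays depleted, I'll go back to ordinary cloning.
5. If neutral edits hold while WNK1 frameshifts are scarce or dwindling, I'll first try making an NLRP3, ASC or caspase-1 knockout of this same line and repeating the edit in it.
6. If that preserves the WNK1 frameshifts, I'll clone from it and verify by sequence and blot, without counting on the mouse yield. If it doesn't, I'll move to acute deletion just before the transport measurements.

This costs about three weeks up front, but another blind round of cloning could take longer and explain nothing. I would report the twenty clones as inconclusive and start the paired pools.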